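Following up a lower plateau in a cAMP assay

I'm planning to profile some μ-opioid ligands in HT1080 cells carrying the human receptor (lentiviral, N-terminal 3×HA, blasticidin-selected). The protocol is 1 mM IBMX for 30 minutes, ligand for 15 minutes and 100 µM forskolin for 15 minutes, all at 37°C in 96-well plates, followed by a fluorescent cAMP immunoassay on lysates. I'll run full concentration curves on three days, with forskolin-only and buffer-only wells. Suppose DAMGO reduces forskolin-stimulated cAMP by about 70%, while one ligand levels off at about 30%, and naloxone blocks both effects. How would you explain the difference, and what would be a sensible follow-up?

A lower plateau means that adding more ligand cannot produce more inhibition, and naloxone blockade places both responses at the opioid receptor. The question is whether anything in the assay could selectively cap one ligand's effect.

The triple HA tag could alter delivery or coupling, but it is small, extracellular and remote from the G-protein interface. DAMGO's 70% inhibition shows that functional receptors are available, and both ligands face the same construct. A ligand-specific tag effect large enough to halve the maximum is unlikely. Lentiviral expression and blasticidin selection influence receptor abundance, but high abundance tends to conceal low efficacy.

IBMX blocks adenosine receptors as well as phosphodiesterases, and 100 µM forskolin drives cyclase hard enough to limit fractional inhibition. These effects, and their solvent, are shared across wells. Thirty minutes with ligand at 37°C permits desensitisation, but DAMGO is itself a strong driver of that process, so this would more likely narrow the gap.

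Adsorption to plastic or degradation would mainly shift the curve rightward, although a solubility limit could imitate a plateau. That would matter only if flattening coincided with precipitation at high concentrations. Interference with the lysate immunoassay or toxicity would not be expected to reverse with naloxone.

The likeliest explanation is partial agonism, with a maximum of about 43% of DAMGO's in this system. A sensible follow-up is to titrate the ligand against a fixed, near-maximal DAMGO concentration, such as its EC80. A partial agonist should reduce inhibition towards its own 30% plateau as it displaces DAMGO. GTPγS binding or G-protein BRET would then confirm the lower efficacy with less signal amplification.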